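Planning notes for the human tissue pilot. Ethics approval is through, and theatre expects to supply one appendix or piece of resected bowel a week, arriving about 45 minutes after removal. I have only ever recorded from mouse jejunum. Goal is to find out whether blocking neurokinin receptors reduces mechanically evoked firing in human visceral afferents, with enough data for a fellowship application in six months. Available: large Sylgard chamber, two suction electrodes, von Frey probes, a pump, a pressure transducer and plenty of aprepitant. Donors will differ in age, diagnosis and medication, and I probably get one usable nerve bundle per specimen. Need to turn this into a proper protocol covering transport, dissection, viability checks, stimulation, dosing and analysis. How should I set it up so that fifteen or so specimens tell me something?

I'll normalise each specimen to its own baseline and prioritise distended appendix, using probed flat sheets of bowel as a separate series. If bowel dominates the supply, it becomes primary. Aprepitant only tests NK1, so that's my claim.

I'll collect uninflamed tissue in cold, carbogenated Krebs, asking theatre for attached mesentery and no formalin. Then I'll cannulate the appendix, tease out nerves beside the mesenteric artery, superfuse at 32 to 34°C and allow an hour's recovery. The second electrode can try another bundle.

Baseline stimulation will be brief ramps to 40 mmHg every ten minutes, or repeated 2 g probing of a marked receptive field. Inclusion requires three responses within 20%. Brief stimuli may release too little substance P to reveal NK1 blockade, so after dosing I'll repeat them, then add one ten-minute ramp towards 120 mmHg, or sustained stretch for sheets. That rationale comes from mouse colon and may not transfer, so I'll analyse both stimuli and establish tolerable pressures in practice specimens. I'll finish with bradykinin or capsaicin to check viability.

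After a vehicle baseline, I'll apply 1 µM aprepitant in 0.1% DMSO for 30 to 40 minutes and throughout testing. It's sticky and washes out poorly, so I'll skip reversal and replace tubing afterwards. Allowing three specimens for practice or failure, I'll randomise six to drug and six to vehicle time controls.

My primary endpoint is baseline-subtracted firing across the prolonged stimulus, normalised to the pre-drug response, versus vehicle, analysed blind, with one value per donor and confidence intervals. I'll log compliance, diagnosis and medication, especially perioperative aprepitant. Only a large effect will show, but feasibility and variance estimates still support the fellowship. If normal tissue is unaffected, sensitised tissue comes next.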